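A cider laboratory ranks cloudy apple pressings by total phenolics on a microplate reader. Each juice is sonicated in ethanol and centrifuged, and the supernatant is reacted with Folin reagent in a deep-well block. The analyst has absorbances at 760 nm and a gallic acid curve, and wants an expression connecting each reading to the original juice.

Each absorbance arises from whatever met the reagent. Let dissolved compounds contribute S and particle-associated material contribute P. Reacting the supernatant gives S, whereas reacting the suspension should give S + P. The fraction missed is therefore P/(S + P), possibly a fifth to a third despite sonication. Spinning harder cannot restore P.

Since particles need only be absent during reading, react the resuspended extract, filter through 0.22 μm nylon into the plate, and read promptly. Treat standards and blanks identically. Evidence across juices is thin, so estimate P by running several extracts in both orders.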